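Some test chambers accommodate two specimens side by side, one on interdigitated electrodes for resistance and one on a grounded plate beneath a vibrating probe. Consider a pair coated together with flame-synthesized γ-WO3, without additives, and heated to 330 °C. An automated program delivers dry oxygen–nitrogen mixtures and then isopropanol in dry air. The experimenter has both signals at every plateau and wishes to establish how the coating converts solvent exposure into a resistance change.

Matching the specimens' temperatures and gas exposure makes their signals comparable, but it does not make oxygen a band-bending standard. Work function also responds to surface dipoles. On this form of WO3, raising oxygen can trace a non-monotonic path in the resistance–work function plane, possibly because some oxygen adsorbs in molecular rather than ionic form. A calibration drawn through such a path misallocates every subsequent solvent shift.

Treat the oxygen program as a qualification test. It passes when R and φ both increase reversibly and ln R varies linearly with φ. Present a failed run without regression, and repeat the test for each phase and composition, since their behavior can differ.

Next, analyze the vapor plateaus by themselves, covering sub-ppm levels to tens of ppm at fixed oxygen. These can obey ln(R/R_air) = Δφ/(mkT) even after a failed qualification, and their slope then says more about transduction. At this temperature, dividing the work function shift per resistance decade by 120 meV gives m. Values close to unity agree with depletion-controlled conduction but cannot exclude proportional affinity changes. The evidence is narrow and comes from acetone, so confirm linearity for isopropanol before interpreting m.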